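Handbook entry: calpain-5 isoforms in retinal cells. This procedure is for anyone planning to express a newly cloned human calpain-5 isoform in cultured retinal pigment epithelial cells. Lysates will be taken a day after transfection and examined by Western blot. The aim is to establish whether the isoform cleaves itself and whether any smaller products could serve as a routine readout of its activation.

The essential comparison is with an inactive copy of the same isoform. In melanoma cells, the overexpressed calpain-3 variant hMp84 gives similar fragments with or without a working active site. A wild-type lane alone therefore cannot establish autolysis, and the origin of calpain-5 fragments in retinal cells should be treated as open.

1. Replace the catalytic cysteine with serine in the isoform under study, and verify the change by sequencing. This abolishes activity while leaving cleavage sites available to other enzymes. Do not borrow a mutant of another isoform, which could be cut differently.

2. Transfect empty vector, wild type and mutant into the same cell line in parallel. The vector reveals background bands, and the mutant reveals what forms without the construct's activity.

3. At 24 hours, collect attached and floating cells separately and keep both. If the active enzyme detaches cells, discarding the medium would remove the most affected ones.

4. If you need to know whether cleavage precedes lysis, split the cells between the usual lysis buffer and hot SDS buffer. Cleavage could occur during non-denaturing extraction, so treat fragments that vanish with hot SDS as extraction artifacts.

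5. Run the samples on one gel, check loading, and compare full-length protein as well as fragments. A poorly expressed mutant could otherwise appear to lack a band.

6. Classify each fragment. One that persists in the mutant does not require the construct's active site, although a fainter mutant band leaves room for some autolysis. One found only in the wild type depends on activity, either directly or through cell death.

7. Record shared fragments as cleavage products of unassigned origin and exclude them from activation measurements. Carry forward only bands specific to the wild type, under the name activity-dependent fragments.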